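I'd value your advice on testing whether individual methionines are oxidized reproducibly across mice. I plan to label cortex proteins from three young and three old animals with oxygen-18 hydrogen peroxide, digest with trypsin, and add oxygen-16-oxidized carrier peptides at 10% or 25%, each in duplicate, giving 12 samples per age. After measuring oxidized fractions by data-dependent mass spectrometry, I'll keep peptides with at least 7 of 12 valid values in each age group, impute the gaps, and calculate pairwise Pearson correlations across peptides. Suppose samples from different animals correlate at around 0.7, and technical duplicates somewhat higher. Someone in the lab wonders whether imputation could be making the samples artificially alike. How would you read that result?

Imputation can make samples alike, since filling a gap with a peptide's average borrows from the other animals. So how much correlation could it manufacture here? Your filter allows at most five gaps in twelve. Suppose every peptide sat at that limit, the measurements were pure noise, and you filled in the peptide's mean for that age. The filled values would be shared, but a mean of seven has only a seventh of the variance of a single measurement, so those points would huddle near the centre of the scatterplot. That works out to a correlation of roughly 0.15, and your data should have fewer gaps than that. Neighbour-based filling could add somewhat more, but it would need substantial existing structure to approach 0.7.

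The carrier shifts and rescales the fractions about equally for all peptides in a sample, which Pearson correlation ignores. Duplicates agreeing somewhat better than different mice is also what I'd expect from a shared pattern with some animal variation on top.

To show your colleague the size of the effect, you can recalculate each correlation using only peptides measured in both samples. I'd expect a modest change at most.

I would read 0.7 as real agreement: the same methionines tend to have high or low measured oxidation from mouse to mouse, and imputation is very unlikely to explain it.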